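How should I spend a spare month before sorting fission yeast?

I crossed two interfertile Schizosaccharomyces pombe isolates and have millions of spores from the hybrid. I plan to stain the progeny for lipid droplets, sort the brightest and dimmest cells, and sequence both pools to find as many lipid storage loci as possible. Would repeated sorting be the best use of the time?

Best answer: Pool differences arise because sorting enriches whole inherited chromosome blocks by their net effect. Neighboring alleles that raise and lower staining can therefore cancel, however often you sort.

Spend the month on meioses. Mate the progeny randomly in bulk and sporulate them, twice, keeping populations large and unselected. Then sort. Separating those neighbors should expose more loci and narrow their positions, whereas re-sorting mostly strengthens signals already exposed.

Results are mixed between labs, so also sort some original progeny and compare locus counts at the same false discovery rate.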